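An antibody Fab fragment, one heavy chain joined to one light, weighs about 50 kDa. Unfortunately, so does a pair of those heavy chains, which cells sometimes secrete and which doesn't bind the antigen. Your gel shows a single band, and you overestimate your active protein.

Blots of gasdermin D, a protein that punches holes in membranes, can mislead too. Macrophage-like cells infected with mycobacteria can yield two fragments of almost equal size, only one matching the pore-forming form. Measure them together and you exaggerate activation. In both cases, size alone has been asked to establish identity.

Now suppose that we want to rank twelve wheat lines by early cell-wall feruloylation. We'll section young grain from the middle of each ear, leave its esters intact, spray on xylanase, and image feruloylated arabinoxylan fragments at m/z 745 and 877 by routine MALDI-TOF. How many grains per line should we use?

Replication depends on what is varying, and we're identifying that by mass alone, so anything of matching mass joins the count. Young wheat arabinoxylan happens to be heavily acetylated. Its fragments at 743 and 875 have isotope peaks two daltons higher, about a tenth as intense, while the feruloylated signal can be below a hundredth of the nonferuloylated. Those isotopes are our heavy-chain pair, our second gasdermin fragment. More grains could simply give us a more precise ranking by acetylation.

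A longer gel run can part the gasdermin bands, but our instrument can't part these peaks, so we must remove one. Digest with xylanase plus acetylxylan esterase, having checked on a standard that it spares ferulate. Allow three hours at 40 °C in saturated humidity, and confirm that 743 and 875 vanish while 745 and 877 persist. Then choose your replicate number from the variation in feruloylated-to-nonferuloylated ratios among pilot grains digested that way.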